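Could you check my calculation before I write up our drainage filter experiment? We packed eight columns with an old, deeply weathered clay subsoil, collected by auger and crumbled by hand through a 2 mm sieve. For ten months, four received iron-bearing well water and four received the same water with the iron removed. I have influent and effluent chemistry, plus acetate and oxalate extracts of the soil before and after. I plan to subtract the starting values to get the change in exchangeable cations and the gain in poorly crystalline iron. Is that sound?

Yes, go ahead and subtract. Starting values mislead when the material is freshly crushed rock, whose fines and damaged surfaces probably dissolve in both reagents and then disappear with leaching. The background then shrinks during the experiment and can mask any gain. Your material is an old, deeply weathered soil crumbled by hand. It has no freshly ground primary minerals, and its extracts are already dominated by exchange sites and secondary phases, so it is a suitable baseline.

1. Make sure the before and after samples were dried and extracted alike. Keep the ratio of soil to solution, the pH and the shaking time the same, and run the oxalate extraction in the dark.

2. Convert each result to moles per column. Subtract the reagent blank molarity from the extract molarity, multiply by the extract volume in litres, and multiply by column dry mass over subsample dry mass. If you sectioned the columns, calculate each layer separately and add them, since iron often collects near the inlet.

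3. Take the starting pool from the final pool for every column. Report the acetate difference as the change in exchangeable cations and the oxalate iron difference as the estimated net gain in poorly crystalline iron, with the usual note that these fractions are defined by the extraction.

4. Give the mean and confidence interval for each set of four. The difference between the sets separates the effect of the iron supply from that of ten months of wetting.

5. Check the iron balance by summing concentration times volume for the influent and subtracting the same sum for the effluent. The oxalate gain should be similar to the retained iron if most of it remains poorly crystalline. A shortfall could reflect more crystalline products or deposits in the tubing.

You need no further baseline correction for the write-up.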